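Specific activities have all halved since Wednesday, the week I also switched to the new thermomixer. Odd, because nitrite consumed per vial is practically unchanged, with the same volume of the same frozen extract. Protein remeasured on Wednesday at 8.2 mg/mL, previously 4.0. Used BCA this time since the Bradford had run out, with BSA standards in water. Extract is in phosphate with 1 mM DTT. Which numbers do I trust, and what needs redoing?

Trust the nitrite rates and, provisionally, the earlier specific activities based on 4.0 mg/mL. DTT reduces the copper in the BCA reagent and reads as protein, which standards in water don't correct for. Your protein figure rose 2.05-fold, accounting for the whole drop, and unchanged nitrite consumption clears the thermomixer.

Only the protein measurement needs redoing:

1. Run your extraction buffer in the BCA assay, with and without DTT, at Wednesday's sample dilution. Strong colour with DTT confirms interference. If it explains only part of the gap, the rest probably reflects other reductants in the extract and the two assays' different responses to proteins.
2. Remeasure by Bradford when it arrives, using two or three dilutions and BSA standards in matching buffer. It tolerates 1 mM DTT and keeps your series comparable.
3. If you can't wait, precipitate extract and standards with deoxycholate and TCA, discard the supernatant, and redissolve for BCA. A reducing-agent-compatible BCA kit also works. Either is more reliable than subtracting a buffer blank, though neither need match Bradford exactly.

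Meanwhile, recalculate this extract's activities since Wednesday using 4.0 mg/mL, and recheck any other extracts measured by BCA. Activity assays only need repeating if you used the 8.2 figure to decide how much extract to add.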